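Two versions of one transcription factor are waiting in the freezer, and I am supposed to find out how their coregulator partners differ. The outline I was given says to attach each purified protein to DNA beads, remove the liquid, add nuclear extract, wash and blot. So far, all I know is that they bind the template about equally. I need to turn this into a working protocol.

DNA binding cannot tell me how much to add. Recruitment may turn downward before the template fills, even with free protein removed, so equal amounts could handicap one version. I cannot assume this happens, since its generality is unknown. I will hold everything else constant and run each version from start to finish at zero and at doublings from 0.06 to 4 µg, blotting a known shared coactivator. After extending any series that peaks at an end, I will use each version's smallest amount giving almost full recovery over background, even if those amounts differ several-fold.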